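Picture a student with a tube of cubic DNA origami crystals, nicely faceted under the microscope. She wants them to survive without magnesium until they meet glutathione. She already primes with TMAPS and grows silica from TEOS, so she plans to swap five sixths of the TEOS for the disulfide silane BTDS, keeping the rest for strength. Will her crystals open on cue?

Expect them to stay whole. That leftover TEOS probably lays down a permanent network before the bulkier BTDS gets going, so the minor ingredient decides the outcome.

She should replace all of it and dose generously. For 40 µL of primed crystals at 30 nM monomers, that means about 1.9 µL of neat BTDS, eight hours warming from 4°C to room temperature, and overnight shaking. Experience varies between labs, so test yours: remove magnesium with and without prior glutathione treatment. Only the treated crystals should collapse.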